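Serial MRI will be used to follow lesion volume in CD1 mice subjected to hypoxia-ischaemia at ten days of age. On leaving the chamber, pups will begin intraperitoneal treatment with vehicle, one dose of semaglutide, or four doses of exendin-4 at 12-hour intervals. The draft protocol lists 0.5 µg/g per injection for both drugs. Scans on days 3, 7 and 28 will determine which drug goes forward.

The semaglutide arm will be amended to a single 0.25 µg/g injection accompanied by 2 mg/g oral glucose, which offers protection similar to exendin-4. The drafted dose would handicap semaglutide, as it produces prompt, prolonged hypoglycaemia and no improvement in injury scores. Exendin-4 dosing will stand, and an injured vehicle-plus-glucose arm will be added.

Blood glucose at 0.5, 2 and 24 hours will guide repeat supplements and be reviewed before any null finding is interpreted. Volumes will be modelled with pup and litter as random effects, with deaths reported by arm. The drugs will be ranked on these amended regimens.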